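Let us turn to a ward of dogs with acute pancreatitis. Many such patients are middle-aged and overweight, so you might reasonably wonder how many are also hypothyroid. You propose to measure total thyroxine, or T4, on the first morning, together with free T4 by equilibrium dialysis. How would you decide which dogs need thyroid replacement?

Bring them back when they have recovered, and make the diagnosis then. Two to four weeks after discharge will serve, though nobody has established an ideal interval.

Why wait, when you have been taught that dialysis sees through illness? Because once an acutely ill dog's total T4 is low, its free T4 can be low as well, with no hypothyroidism at all. Start tablets that morning, and the dog may improve as its pancreatitis settles while the tablets get the credit for life.

How often would you be fooled? Reported rates in such dogs run from a few in a hundred to more than half, and they differ from one laboratory to another. So telephone yours, and be precise. Ask about sick dogs with low total T4 that turned out to have normal thyroids. If the answer covers all sick dogs, it has been improved by the easy cases, those whose total T4 never fell.

For our ward, then, we treat the pancreatitis and send each dog with low results home with a recheck appointment.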